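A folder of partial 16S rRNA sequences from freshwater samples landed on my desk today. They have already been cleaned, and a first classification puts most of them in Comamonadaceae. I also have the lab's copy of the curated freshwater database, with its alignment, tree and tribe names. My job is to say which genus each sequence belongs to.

The standard route is to slot my sequences into the fixed alignment and copy the closest name, but that assumes the references are correctly aligned and labelled. These genera differ at so few positions that a few misplaced gaps can rearrange them. Bootstraps and a second tree algorithm would inherit the same gaps. I therefore need to test the references too.

First I will export references from across every candidate tribe, then add near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbouring genera. A misfiled reference cannot join its real relatives if I leave them out.

Next comes the essential step. I will delete all gaps and align references and queries afresh in one MAFFT run. Correcting the entire alignment against predicted helices would also do.

I will let the data select a substitution model, perhaps GTR+Γ+I, and infer maximum likelihood and Bayesian trees. Then I will repeat this with the database's original alignment, and with everything cut to my region. I will believe groups that keep their support at both lengths after realignment.

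For each tribe, I must see whether its references stay together and, if not, which branch takes my sequences. Lhab-A2 needs particular care because it appears to combine LimD, a *Limnohabitans* lineage known from environmental sequences, with relatives of *Polaromonas*.

Where my reads cover the probe sites, I will inspect those too. LimD has the R-BT065 and Rho-BAL47 targets, and the *Polaromonas* relatives have neither. Missing R-BT065 alone proves little, since LimA (Lhab-A3) is *Limnohabitans* and lacks it.

Finally, I will write down a genus only where stable placement and available signatures agree. Everything else gets the family plus its database label, and Lhab-A4 stays unresolved. I do not know how often the labels mislead, so I will count the changes in my own set.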